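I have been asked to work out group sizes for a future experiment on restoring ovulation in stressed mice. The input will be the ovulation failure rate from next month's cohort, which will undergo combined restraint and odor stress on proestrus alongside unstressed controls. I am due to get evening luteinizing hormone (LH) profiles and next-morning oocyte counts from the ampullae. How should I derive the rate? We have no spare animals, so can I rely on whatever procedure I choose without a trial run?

I will count a mouse toward the failure rate only after both oviducts have been searched throughout and found empty. Stressed mice with flat LH and empty ampullae mostly have no oocytes, but the odd one has them further down. Including her would inflate the rate and the apparent room for rescue.

At about 16 to 17 hours after the expected peak, we will puncture swollen ampullae in buffered saline and fully tease open any oviduct whose ampulla is unswollen or empty, flagging damage. My rate, "no ovulation detected by collection," is wholly empty stressed mice divided by stressed mice scored. Those with lower oocytes get a separate line, with timing unconfirmed.

The search and scoring need no trial run, since they are direct observations on the same tissue, and controls with cumulus-enclosed oocytes in swollen ampullae check the collection time. I cannot rely on any expected frequency of lower oocytes, because the evidence is very few mice of one strain under one protocol. An earlier collection to investigate timing is only something to try, and might settle little. I will skip that and adopt the full search now.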